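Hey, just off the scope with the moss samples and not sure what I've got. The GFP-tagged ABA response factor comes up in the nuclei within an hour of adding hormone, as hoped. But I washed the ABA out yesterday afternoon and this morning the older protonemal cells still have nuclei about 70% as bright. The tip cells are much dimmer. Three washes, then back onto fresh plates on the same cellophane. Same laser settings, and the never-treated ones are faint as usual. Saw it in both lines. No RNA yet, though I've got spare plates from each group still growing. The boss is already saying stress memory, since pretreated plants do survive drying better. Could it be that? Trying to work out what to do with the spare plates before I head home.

It could be, but my first bet is leftover ABA, carried over on the cellophane or inside the cells. Next is stable protein, or a GFP fragment, which dividing tip cells dilute while older cells keep it. GFP can outlast its partner, so bright nuclei alone don't show that the factor is still there. Whether cleaved GFP would stay nuclear in moss is uncertain, so it needs a blot. Active memory comes third for now. Two lines make a line artefact unlikely, but better drying survival could simply reflect lingering protective proteins and sugars.

Tonight, I'd do this:

1. Blot dry and snap-freeze tissue from treated and never-treated plates for RNA and protein, ideally three samples each. Note the time since washout.
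2. Split some treated tissue. Leave half as it is, and give the rest three ten-minute washes in plenty of medium before moving it to new cellophane on fresh plates. Handle never-treated tissue identically, since handling is itself a stress.
3. Put some never-treated reporter tissue on the vacated cellophane and plate, with a control on a vacated untreated plate. If only the first lights up, you have carryover. An hour may be enough, or look tomorrow.
4. Keep the remaining plates growing for a later challenge.

If you only have ten minutes, freeze the samples and move some tissue to new cellophane.

Tomorrow, image at the same settings, scoring tip and older cells separately, and freeze matching tissue. Fading only after rewashing points to residual ABA. If the nuclei stay bright, run qPCR on a few ABA targets, such as LEA genes, and an anti-GFP western to compare full-length fusion with free GFP (about 27 kDa). Include tissue given one hour of ABA as a reference. Transcripts that remain high suggest continued signalling, possibly from internal ABA. Baseline transcripts suggest the factor is just lingering if the full-length band persists, or largely gone if you see mostly free GFP.

The real memory test comes once those transcripts are back to baseline, perhaps three to seven days on. Give pretreated and naive tissue a low ABA dose and look for faster or stronger induction, with a drying test alongside. Until then, I'd tell the boss that nuclear GFP persists overnight in older cells and you're checking why, and whether it's still intact factor.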